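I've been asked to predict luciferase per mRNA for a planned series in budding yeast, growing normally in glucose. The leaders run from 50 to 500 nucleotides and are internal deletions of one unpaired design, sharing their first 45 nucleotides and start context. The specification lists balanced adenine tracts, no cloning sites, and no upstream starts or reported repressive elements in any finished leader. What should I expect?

A nested set from one optimised parent makes me pause, since side effects of the optimisation could mount up with size. With unpaired leaders, that means C-rich motifs, which probably depress translation and get mistaken for a length penalty.

But they must be present to mount up, and they are among the reported repressive elements that this specification excludes. It applies to finished leaders, so junctions are covered. The cap end doesn't change either. These are the conditions under which the curve can be read in the ordinary way.

I'll predict a modest fall, around twofold from shortest to longest, noting that the benchmark rests on one reporter. The series can be built as specified, with no further redesign.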